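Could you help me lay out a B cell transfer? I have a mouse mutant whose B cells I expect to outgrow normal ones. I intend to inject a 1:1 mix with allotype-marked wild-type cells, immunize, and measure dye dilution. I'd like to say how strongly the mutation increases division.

Assign half your hosts to a matched mix in which wild-type littermate cells replace the mutant, using one marked reference preparation throughout. Wild-type B cells can slow beside HVEM-deficient competitors enough to produce most of the gap, so your gene needs checking too.

Score the highly divided fraction within every population. Compare mutant with littermate, then compare the reference cells between the two host groups, with confidence intervals across mice. Credit the mutant alone only if the reference interval rules out a meaningful part of the gap. Otherwise, present both estimates.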